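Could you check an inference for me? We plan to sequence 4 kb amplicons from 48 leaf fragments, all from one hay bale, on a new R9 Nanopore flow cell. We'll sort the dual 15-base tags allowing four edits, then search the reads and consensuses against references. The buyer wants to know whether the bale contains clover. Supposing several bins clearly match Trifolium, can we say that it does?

You are reading noisy labels generously, which lets material from one sample be filed under another. At four edits, taxa can mix within bins, and that is probably why consensus error can climb from about 0.2% to 2%. For this to mislead you, though, your conclusion would have to depend on which fragment supplied a read, or on a few exact bases.

Yours depends on neither. A clover read in the wrong bin still came from that bale, and errors of that size won't make a grass resemble a legume. Run the analysis as planned, and if the matches appear, report that the bale contains clover.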